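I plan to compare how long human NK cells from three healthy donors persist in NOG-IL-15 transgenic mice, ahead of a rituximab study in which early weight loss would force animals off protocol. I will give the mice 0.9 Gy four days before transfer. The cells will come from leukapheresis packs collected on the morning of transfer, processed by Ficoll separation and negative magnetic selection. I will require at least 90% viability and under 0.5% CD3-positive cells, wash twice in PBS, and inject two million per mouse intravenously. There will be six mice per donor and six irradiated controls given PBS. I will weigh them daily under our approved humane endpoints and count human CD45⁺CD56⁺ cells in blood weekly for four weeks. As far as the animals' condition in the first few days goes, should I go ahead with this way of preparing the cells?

The cells go from donor to mouse on the same day, without freezing or culture, so there is no DMSO, thaw debris or added cytokine to accompany them. What could carry over is citrate and plasma from the pack, Ficoll, and the selection buffer. Separation followed by two PBS washes should dilute all of these to trivial amounts. Platelets can persist through Ficoll, but selection and washing should reduce them substantially. With negative selection, the beads and antibodies mostly stay behind with the unwanted cells, leaving the NK cells largely uncoated and unstimulated.

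Once injected, the cells reach the lungs first, where clumps could cause immediate distress. Two million small, resting lymphocytes is a modest load, though, and at 90% viability I expect little free DNA to stick them together. They should then move mainly to the liver, spleen and marrow. The transgenic IL-15 will support their expansion, but over days to weeks, and I would not expect an abrupt cytokine surge from resting cells with no rituximab or antibody-coated targets present.

Contaminating T cells could expand and attack mouse tissue. My limit allows fewer than 10,000 per mouse, however, and any graft-versus-host disease from so few should take weeks. It is not a plausible cause of weight loss in the first few days.

That leaves the irradiation. NOG mice are radiosensitive because of the scid mutation, but 0.9 Gy is a low dose even for them. A small dip in weight could overlap with transfer on day four. The irradiated PBS controls would show the same dip, so I should not mistake it for an effect of the cells, and daily weighing will catch any animal that does worse.

I am fairly confident that this preparation will be well tolerated over the first few days. I will go ahead as written.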